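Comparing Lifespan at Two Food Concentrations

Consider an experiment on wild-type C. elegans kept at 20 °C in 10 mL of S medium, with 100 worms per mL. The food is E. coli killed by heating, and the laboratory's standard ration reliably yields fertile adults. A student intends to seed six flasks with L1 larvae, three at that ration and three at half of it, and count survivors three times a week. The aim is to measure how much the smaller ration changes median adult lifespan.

A survival curve from this design might not describe adult lifespan at all. On half rations of heat-killed food, larvae can enter dauer, a long-lived arrested stage. Counting them confuses arrest with slow aging, and counting only those that mature selects an unrepresentative minority.

Intuition gained with live bacteria is misleading here, because live food may tolerate roughly thirtyfold dilution. Heating probably destroys nutrients required for growth, leaving an apparently ample ration close to the larval minimum.

**The preferred design restricts adults only.** Grow the entire cohort on the standard ration, wash the young adults, and distribute them among the six flasks. If live bacteria are used for rearing, check that none carry over.

When the question requires restriction from L1, calibrate first.

1. Standardize the temperature and duration of heating, food storage and the number of worms per mL.
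2. Prepare the intended batch at 200, 100, 75, 50 and 25 percent of standard, with a parallel live series.
3. Add L1 larvae and record the proportion that are adult each day for about a week.
4. Inspect for slender, dark larvae without pharyngeal pumping. Survival of a sample in 1 percent SDS confirms dauers.
5. Select rations that bring nearly all animals to adulthood, and then draw up the calendar. Where the planned ration fails, reduce the dilution, raise the starting ration or postpone restriction.
6. Verify adulthood in every flask before survival counts begin, and calibrate each new batch.

Changing the food has its own costs. Peptone at 1.25 g/L can shorten life by about a fifth, and live bacteria can consume test compounds and weaken their effects.

The twofold threshold is only loosely supported and may not hold for richer rations, plates or other killing methods. Calibration identifies the rations that permit development, but it cannot predict which will lengthen life.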